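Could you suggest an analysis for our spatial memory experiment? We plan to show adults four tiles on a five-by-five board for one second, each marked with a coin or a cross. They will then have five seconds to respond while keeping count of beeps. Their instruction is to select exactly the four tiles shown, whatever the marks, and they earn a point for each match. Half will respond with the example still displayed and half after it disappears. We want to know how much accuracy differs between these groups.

An ordinary comparison of mean accuracy will serve you well.

Experiments like yours need more care when people are meant to seek rewards and avoid the places that failed. In that task, hiding the example leads about one adult in seven to copy all of it habitually, failures included. Their errors then enter the average and resemble general forgetting, even though they retained every position. Each person has to be classified before that gap can be interpreted.

Your participants are asked to select all four tiles, and are paid for matches. Choosing a demonstrated tile with a cross on it is therefore correct, and a person who copies everything is simply doing the task perfectly. I would proceed as follows.

1. Assign people to the two groups at random. Use the same boards, response deadline, beep task and instructions in both.

2. Give everyone the same practice, and confirm that they understand that coins and crosses count equally.

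3. Decide beforehand how to treat late responses. A simple rule is to score the tiles selected by the deadline and count any remaining ones as unmatched.

4. Score each trial as the number of demonstrated tiles selected, divided by four. Allow only four selections, so that nobody can gain by covering the board.

5. Average those scores within each person. People are your independent units, so do not treat their individual trials as separate participants.

6. Subtract the hidden group's mean from the visible group's mean, and calculate a 95% confidence interval, for example with Welch's method. Plot the individual scores beside the means.

Keep everyone in a single analysis, and report that difference as the effect of hiding the example on reproduction accuracy.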